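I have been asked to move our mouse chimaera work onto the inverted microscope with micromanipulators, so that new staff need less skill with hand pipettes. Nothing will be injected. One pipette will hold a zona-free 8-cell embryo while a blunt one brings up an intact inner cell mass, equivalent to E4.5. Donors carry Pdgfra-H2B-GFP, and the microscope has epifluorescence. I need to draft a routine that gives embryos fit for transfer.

My first thought was to grip the donor wherever it is easiest. But at this stage it has two different sides, and my grip decides which one reaches the host. I need the primitive endoderm on the blastomeres, so I should hold the epiblast side gently.

That feels backwards, since I would expect an epithelium to hinder mixing. Yet if I leave the endoderm outermost, it will remain there instead of being covered by trophectoderm. I would get blastocysts capable of implanting and no pups from them. Steadier pipettes cannot fix that.

So I will work in M2 with 300 µg/ml phytohaemagglutinin, keep a gap while I locate the GFP layer, and rotate that layer towards the host. I will advance until they adhere, release, and rinse. Once each pair is in KSOM under oil, I will make sure it has not swivelled.

I have not validated this rig, and cavities will prove nothing. Before training anyone, I will check at 48 hours for surface GFP and for uninterrupted CDX2-positive trophectoderm.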